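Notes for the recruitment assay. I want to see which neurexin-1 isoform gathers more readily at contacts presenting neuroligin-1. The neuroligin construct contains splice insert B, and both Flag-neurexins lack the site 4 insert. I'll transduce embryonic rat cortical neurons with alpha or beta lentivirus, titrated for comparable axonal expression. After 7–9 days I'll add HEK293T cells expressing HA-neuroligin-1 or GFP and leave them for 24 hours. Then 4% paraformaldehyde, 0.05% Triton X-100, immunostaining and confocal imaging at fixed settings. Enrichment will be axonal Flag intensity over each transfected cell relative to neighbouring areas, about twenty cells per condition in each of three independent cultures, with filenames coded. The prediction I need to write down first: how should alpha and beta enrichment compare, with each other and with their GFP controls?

I need to start with the splice forms. Both neurexins carry the same neuroligin-binding LNS domain, and lacking the site 4 insert favours binding. However, insert B in neuroligin-1 carries an N-linked glycan that hinders binding to the bulkier alpha-neurexin while still allowing strong binding to beta. Omitting the site 4 insert therefore won't make the two equivalent, even at matched expression.

Could that preference be an artefact of HEK293T cells lacking postsynaptic partners? Those factors would have to overturn a difference built into the binding proteins themselves. The ectodomains bind directly in extracellular calcium, and HEK293T cells glycosylate and display neuroligin well, so I think that is unlikely. Neuronal partners might tune the magnitude, but they aren't needed for recruitment.

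I also wonder whether alpha could be carried into presynaptic terminals induced through endogenous neurexins over 24 hours. That could add a modest signal, but it is unlikely to match direct trapping of beta.

My prediction is that beta will be strongly enriched at neuroligin-1 contacts, clearly above both alpha and its own GFP control. Alpha should be near its GFP control or only modestly above it, and both GFP ratios should be roughly one.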